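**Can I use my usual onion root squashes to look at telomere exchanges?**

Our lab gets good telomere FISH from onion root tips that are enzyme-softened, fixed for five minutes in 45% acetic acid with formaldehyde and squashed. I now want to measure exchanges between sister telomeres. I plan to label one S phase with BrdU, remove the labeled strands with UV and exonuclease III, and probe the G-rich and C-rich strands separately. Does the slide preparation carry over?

**Best answer:** Change the fixative before you try it. Ordinary FISH tolerates 45% acetic acid because you deliberately heat-denature all the DNA anyway. Your new assay, CO-FISH, only works if probes are confined to DNA uncovered by removal of the BrdU strand. Five minutes in that much acid can be enough to give signal with no BrdU at all. The likely cause is breaks that admit the exonuclease to parental strands too. A telomere could then appear on both sisters and be counted as an exchange.

Make each milliliter of fixative from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. This gives 13% acetic acid/4% formaldehyde. Use it for 4–5 minutes, and do not return to 45% acid for the squash. At hybridization, heat only the probes.

The support for this recipe is practical experience with Drosophila rDNA, so onion needs its own validation. Grow some roots without BrdU and process them identically, including UV and digestion. If their telomeres show up, test weaker acid until they are blank and the spreads are still usable.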